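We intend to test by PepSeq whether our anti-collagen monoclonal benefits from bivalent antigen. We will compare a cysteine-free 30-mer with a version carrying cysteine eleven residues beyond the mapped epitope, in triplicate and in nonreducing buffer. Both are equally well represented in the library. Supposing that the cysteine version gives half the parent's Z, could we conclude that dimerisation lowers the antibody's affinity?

Unequal starting abundance is what most readers would query, but your peptides are equally represented. My concern is that you make one change, assume what it does physically, and then read an indirect score as proof. Recovery can respond to an alteration through several routes, including ones unrelated to the strength of the binding site. You would have measured neither dimers nor affinity, and might attribute to this antibody a loss that is routine for the assay.

So no, you could conclude only that this variant enriches less. A solitary cysteine tends to lower PepSeq enrichment wherever it is introduced, and a loss is what I would predict over any avidity gain. That expectation comes from few antibodies. Disulfide formation is plausible as its cause, but remains untested. Nor can a single pair identify a cysteine effect, since other flanking changes can raise or lower Z substantially, with no consistent trend by amino acid.

Place cysteine at several flanking positions, and put several other residues at each of those sites. Run these in triplicate with wild type. The median cysteine-to-wild-type Z ratio will estimate your penalty, and the spread of the other variants will show how much context alone contributes. For the bivalency question itself, prepare verified monomer and dimer and compare their binding independently, for example by surface plasmon resonance.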